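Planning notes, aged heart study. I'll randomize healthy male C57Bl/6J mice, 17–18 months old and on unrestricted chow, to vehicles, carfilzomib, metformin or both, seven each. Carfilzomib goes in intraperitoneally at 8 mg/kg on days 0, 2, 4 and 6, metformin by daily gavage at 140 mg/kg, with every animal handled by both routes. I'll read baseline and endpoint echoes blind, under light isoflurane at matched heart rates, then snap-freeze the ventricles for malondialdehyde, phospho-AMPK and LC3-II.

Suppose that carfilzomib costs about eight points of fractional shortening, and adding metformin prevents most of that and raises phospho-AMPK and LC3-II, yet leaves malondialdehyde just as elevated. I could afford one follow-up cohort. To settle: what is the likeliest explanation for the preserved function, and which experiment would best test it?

Fractional shortening begins with myocyte contraction, but passes through loading and anaesthesia before becoming a number. Matched heart rates and light isoflurane limit those influences. Could metformin-induced hypoglycemia intervene? Glucose would have to fall enough to provoke an adrenergic or cardiac starvation response. Metformin mainly restrains hepatic glucose output without stimulating insulin release, so 140 mg/kg in fed mice is unlikely to do that, and the metformin-only arm would help expose it.

Malondialdehyde forms from peroxidized lipids, then is metabolized, exported or bound to protein, leaving only part for the assay. A ventricular average could hide a small protected mitochondrial pool, but its undiminished elevation argues against broad antioxidant protection.

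Phospho-AMPK is reasonably preserved by prompt freezing. LC3-II is more ambiguous: it forms on autophagosomal membranes and is then recycled or destroyed in lysosomes, so the blot shows only what remains. Blocked clearance could raise it, although accompanying AMPK activation and better function favour increased formation.

The likeliest explanation is therefore that metformin activates AMPK and supports autophagy, clearing damaged proteins that the inhibited proteasome leaves behind, so function is preserved despite continuing lipid peroxidation.

The best follow-up is to disable cardiomyocyte AMPK and see whether the rescue disappears. Aged males could receive AAV9 carrying troponin T promoter-driven dominant-negative AMPK, or control vector, about four weeks before carfilzomib with or without metformin, with vehicle groups to reveal harm from the blockade itself. Reduced phospho-ACC would confirm inhibition. After the final echo, giving half of each group a brief lysosomal block would distinguish LC3-II production from failed clearance. Loss of both the functional rescue and the extra flux would establish AMPK dependence and support autophagy as the route, whereas persistent rescue despite verified inhibition would point elsewhere.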